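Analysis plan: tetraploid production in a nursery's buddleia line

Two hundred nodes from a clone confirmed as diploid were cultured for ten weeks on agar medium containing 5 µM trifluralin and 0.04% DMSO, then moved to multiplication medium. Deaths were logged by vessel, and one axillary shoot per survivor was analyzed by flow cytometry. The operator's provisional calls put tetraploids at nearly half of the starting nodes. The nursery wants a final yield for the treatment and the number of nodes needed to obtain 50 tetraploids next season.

Yield will be calculated directly from the treated cultures. Doubling without an antimitotic is a concern chiefly when explants have been shaken for days in liquid with around 1% solvent and only a few percent become polyploid. Such a result needs a matched drug-free group, screened for ploidy, before the drug can be credited. These nodes stood on agar with a trace of solvent, so that exposure never occurred. Any remaining background of a few percent would also leave the interpretation of a yield near one half unchanged. No correction will be applied.

The analysis will proceed in five steps.

1. Each histogram will be reviewed against the diploid reference and classified as diploid, tetraploid, mixoploid or octoploid. Unclear samples will be rerun from fresh leaves. Each node will contribute only one result.

2. The primary yield will be the number of tetraploids divided by the 200 starting nodes. Tetraploids per survivor will also be given. Mixoploids and octoploids will be tabulated separately and will not count as successes.

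3. Mortality will be the number of dead nodes divided by 200, reported as the loss from the whole procedure.

4. Each proportion will carry a 95% confidence interval. Wilson intervals will be used unless outcomes cluster by vessel, in which case intervals will be obtained by resampling whole vessels.

5. Next season's requirement will be 50 divided by the primary yield, rounded up. A more cautious figure will use the lower confidence limit in place of the yield.

The report will present the result as the tetraploid yield of this trifluralin protocol in this clone. Other clones may respond differently and will need their own pilots. Plants retained for breeding will be retested after further growth to confirm that they remain tetraploid.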